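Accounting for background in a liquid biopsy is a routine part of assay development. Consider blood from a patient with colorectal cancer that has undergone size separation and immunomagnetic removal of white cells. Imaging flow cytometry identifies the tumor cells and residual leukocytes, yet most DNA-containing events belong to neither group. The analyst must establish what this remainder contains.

A DNA signal need not represent a whole cell. Bare nuclei can dominate this remainder, well ahead of erythroblasts, and additional surface antibodies cannot identify them. Label their envelopes with fluorescent concanavalin A, setting the cutoff between intact cells and deliberately isolated nuclei. After excluding tumor cells, count lectin-positive events lacking CD45/CD16, glycophorin A and CD41 as bare nuclei. Together with leukocytes, erythroblasts and megakaryocytes, they can cover more than nine tenths of the background. Because these proportions are not widely established, confirm the morphology in brightfield and process healthy blood alongside.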